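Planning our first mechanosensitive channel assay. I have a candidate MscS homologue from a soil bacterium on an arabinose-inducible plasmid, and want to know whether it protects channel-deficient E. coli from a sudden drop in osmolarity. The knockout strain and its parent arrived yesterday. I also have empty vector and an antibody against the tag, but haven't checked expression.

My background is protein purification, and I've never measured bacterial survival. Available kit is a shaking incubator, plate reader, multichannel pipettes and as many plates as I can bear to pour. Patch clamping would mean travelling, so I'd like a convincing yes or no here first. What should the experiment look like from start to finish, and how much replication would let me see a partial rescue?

Use an osmotic downshock with colony counts.

1. Compare parent plus empty vector, knockout plus empty vector and knockout plus candidate, ideally adding an E. coli MscS control.
2. Grow in LB with antibiotic and 0.5 M added NaCl. At OD600 0.2, induce with 0.2% arabinose for an hour, saving cells for a western.
3. Dilute 1:20 into water or matching salty medium, mixing immediately.
4. After ten minutes, serially dilute in the same solutions and spot 10 µL onto ordinary or salty agar, respectively.
5. Count next morning, dividing shocked by unshocked CFU.

Pilot the controls first, strengthening the shock until they differ at least tenfold. Six independent cultures across three days should usually resolve threefold rescue, comparing log survival. Before believing a negative, check membrane expression and titrate arabinose.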